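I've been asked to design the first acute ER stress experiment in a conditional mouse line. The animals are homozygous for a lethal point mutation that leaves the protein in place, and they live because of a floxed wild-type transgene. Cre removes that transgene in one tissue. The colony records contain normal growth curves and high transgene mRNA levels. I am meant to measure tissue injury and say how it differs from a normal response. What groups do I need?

Cre-positive versus Cre-negative is the obvious pairing, and it does tell me what deletion in that tissue changes. My question also needs a normal response, though, and nothing in those records establishes one. Growth is measured at rest, and plentiful mRNA may add little protein.

Rescued eIF2α S51A homozygotes look well too, yet die after a tunicamycin challenge that most heterozygous carriers survive. I can't assume our line does that, but I should treat its rescued homozygotes as possible partial loss-of-function mutants. Otherwise I could lose the controls or understate the phenotype.

Before using them as normal, I would have to challenge a few alongside heterozygous carrier littermates, tracking weight, clinical signs and an injury marker for the entire experiment, with humane endpoints. A match would need confirming on my main readout, and rechecking with each new stressor, dose or duration.

I'll therefore request Cre-negative heterozygous carriers as stress controls, keep both homozygous groups separate, and add wild-type mice if the gene may be haploinsufficient.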